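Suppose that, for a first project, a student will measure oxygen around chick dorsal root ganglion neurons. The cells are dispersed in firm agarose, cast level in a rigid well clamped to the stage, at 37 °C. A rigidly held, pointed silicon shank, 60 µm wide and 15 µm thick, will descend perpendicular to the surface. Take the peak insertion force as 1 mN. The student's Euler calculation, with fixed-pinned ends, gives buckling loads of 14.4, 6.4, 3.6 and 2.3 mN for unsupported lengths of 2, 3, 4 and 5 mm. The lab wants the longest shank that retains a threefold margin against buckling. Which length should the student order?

We need a buckling load of at least 3 mN. The student's values scale correctly as the inverse square of length, and 4 mm is the longest listed option that passes, so we turn to whether the assumed end conditions hold.

The rigid holder gives us the fixed end. The more plausible weakness is the tip: if it could slide freely, we would have a fixed-free column, about eight times weaker, and the 4 mm shank would buckle near 0.44 mN. But we have a point descending squarely onto a level surface, so little drives it sideways, and the clamped well prevents the sample from moving with it.

We should still ask whether the tip is embedded before the load reaches that lower threshold. Spreading 0.44 mN over the full 900 µm² section gives about 0.5 MPa, with more at the point. Firm agarose typically fails at tens to perhaps a couple of hundred kilopascals, so the point should enter first.

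Can the gel then hold it? The lateral stiffness required is of the order of load divided by length, or roughly 1 N/m for 3 mN over 4 mm. If we estimate a modulus of 50 to 100 kPa and an embedded length of 100 µm, we get around 5 to 10 N/m. That is rough, but comfortably sufficient, and deeper insertion both shortens the exposed column and begins to restrain rotation. Dispersed neurons are too soft to act as obstacles, and agarose remains set at 37 °C.

We can therefore keep the fixed-pinned model, with little risk that tip slip undermines it. The exact threefold limit is about 4.4 mm, so the student should order the 4 mm shank, which has a margin of 3.6.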